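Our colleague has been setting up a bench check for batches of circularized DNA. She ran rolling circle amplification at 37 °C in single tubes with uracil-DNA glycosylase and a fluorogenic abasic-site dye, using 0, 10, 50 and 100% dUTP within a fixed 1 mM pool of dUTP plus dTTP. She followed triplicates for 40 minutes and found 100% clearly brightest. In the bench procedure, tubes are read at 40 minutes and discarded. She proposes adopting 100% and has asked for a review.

Her choice is sound. The thing to look for in this kind of reaction is a gap between the length of the pilot and the length of the real run. Mixes rich in dUTP hold the advantage for something like the first 100 minutes, whereas fractions below about 2% can be brighter after prolonged incubation. That would matter if she were using these data to design an overnight assay. Her tubes are discarded at 40 minutes, exactly where she compared them, so a later change of order cannot affect the result.

She can finish in the ordinary way.

1. Subtract the mean 40-minute reading of the dUTP-free tubes from every other 40-minute reading. This removes fluorescence that does not depend on incorporated uracil.

2. Rank the corrected means and record their scatter, confirming that the gap between 100% and 50% is larger than the variation among triplicates. Because she held the combined nucleotide pool constant, the comparison is fair.

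3. Repeat the winner and its neighbor, 50%, with freshly prepared reagents and the same blank, as she would before adopting any recipe.

4. Write 1 mM dUTP and no dTTP into the procedure, together with the dye, enzyme and other nucleotide concentrations she used. Specify 37 °C and the 40-minute reading as fixed conditions.

5. Note that the comparison should be repeated if the template, enzyme, dye or nucleotide concentration changes, or if someone lengthens the incubation to several hours.

I see no reason to request an overnight time course or a fine series around 1%. Both would optimize a measurement that nobody will make, and sparse uracil would sacrifice the rapid supply of labeling sites that makes a quick check bright. The proposal is approved at 100% dUTP.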